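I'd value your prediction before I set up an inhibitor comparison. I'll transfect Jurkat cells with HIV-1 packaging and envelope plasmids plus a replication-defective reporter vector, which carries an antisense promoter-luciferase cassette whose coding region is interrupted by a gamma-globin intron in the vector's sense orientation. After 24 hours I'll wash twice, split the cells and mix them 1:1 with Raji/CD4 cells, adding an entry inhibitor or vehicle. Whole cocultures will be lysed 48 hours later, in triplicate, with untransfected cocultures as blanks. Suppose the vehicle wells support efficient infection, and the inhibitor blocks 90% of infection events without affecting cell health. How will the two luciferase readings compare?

Your lysate will report active luciferase from any cell in the well, so the first thing to ask is whether the transfected Jurkat cells can make it without infection. They carry plenty of plasmid, but the luciferase transcript from the antisense promoter contains the intron backwards. It cannot be spliced out, and the coding region stays interrupted. The vector transcript can be spliced, but it carries luciferase in antisense. An intact, expressible gene appears only after that spliced RNA is reverse transcribed, normally following packaging and entry into another cell. Even fusion between producers and targets would not repair the plasmid. With no infection, you should therefore see close to blank readings.

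The other possible source is real infection before you add the drug. Jurkat cells have some CD4 and CXCR4, so a compatible envelope could allow infection among them during the first 24 hours, and washing would not remove that. If this contributed 5% of the vehicle signal, your inhibited wells would read about 15% instead of 10%. It would have to contribute nearly half to make the inhibitor look only 50% effective. That is unlikely, since particle production takes much of the first day to build up, whereas the coculture provides 48 hours with abundant, highly susceptible targets. Your untransfected blanks cannot show this contribution, but transfected Jurkat cells cultured alone with a fully blocking inhibitor dose from the wash onwards would measure it.

Because the vector cannot spread, luciferase should scale approximately with the number of infection events. I expect the inhibitor wells to read about 10% of vehicle after blank subtraction, a roughly tenfold drop, with the vehicle wells far above background. Lysing the whole coculture is appropriate for this reporter.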